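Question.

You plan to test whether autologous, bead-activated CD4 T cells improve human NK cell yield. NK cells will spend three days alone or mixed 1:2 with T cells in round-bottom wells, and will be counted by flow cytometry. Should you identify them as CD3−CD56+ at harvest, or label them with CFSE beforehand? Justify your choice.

Model answer. The first method reads identity from surface proteins after prolonged contact. Proteins that pass between neighbours can give recipients the donor's identity. In mice, for example, resident lymph node cells collect a tumour's fluorescent protein and can be scored as metastases. Here, NK cells carrying T-cell protein would be rejected only in mixed wells, understating any benefit.

Choose CFSE. About 6–40% of NK cells acquire CD3 in these cultures, and dim CD4 staining also appears. The excluded cells probably include those that received help. Label NK cells in every condition before mixing. Gate live, dye-positive singlets, allowing for division, and confirm NK markers. Keep CD3-dim and CD4-dim events, rejecting only those as bright as T cells in the same well.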